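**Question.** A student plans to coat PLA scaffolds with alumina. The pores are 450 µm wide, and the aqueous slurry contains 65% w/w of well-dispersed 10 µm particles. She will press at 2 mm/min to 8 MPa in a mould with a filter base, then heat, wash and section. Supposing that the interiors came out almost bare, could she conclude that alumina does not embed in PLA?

**Model answer.** Exclusion by size is the familiar alternative, but dispersed particles one forty-fifth of the pore width fit easily.

More significant is the prolonged loading of a suspension that is free to lose liquid. As its solids become more concentrated, it may cease to flow while still transmitting force. Calcium carbonate slurry infiltrates PLA poorly at 1–5 mm/min, probably through this effect. The filter base could dewater alumina likewise, so she might reject a ceramic that never touched the inner struts.

The conclusion would therefore be unsupported. Pressing speed can limit infiltration despite very wide pores, although for alumina this is a suspicion to be tested. She should press at 100–200 mm/min straight to the same load, as works for carbonate, and include slower and faster runs with heating unchanged. If speed is the limitation, mass gain and interior coverage should rise with it. She should judge embedding only at a speed where mass gain has stopped rising.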